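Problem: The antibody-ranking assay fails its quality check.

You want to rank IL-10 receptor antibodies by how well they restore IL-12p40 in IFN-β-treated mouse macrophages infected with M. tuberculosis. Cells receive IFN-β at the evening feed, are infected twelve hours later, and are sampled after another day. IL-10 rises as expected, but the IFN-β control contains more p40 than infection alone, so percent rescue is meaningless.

Check the schedule before replacing reagents. IFN-β given 8–12 h ahead can increase p40 and TNF-α despite inducing IL-10, leaving no drop to rescue. Suppression is expected when it arrives near infection.

Run 12 h and 0 h additions together, with consistent washing, and divide each result by its untreated infected control. This check matters because evidence for the reversal is limited. If the 0 h ratio falls well below one, rank antibodies on that schedule, giving each its own baseline without IFN-β. Receptor knockouts lacking type I IFN signaling cannot define full rescue, since they make less p40 themselves.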